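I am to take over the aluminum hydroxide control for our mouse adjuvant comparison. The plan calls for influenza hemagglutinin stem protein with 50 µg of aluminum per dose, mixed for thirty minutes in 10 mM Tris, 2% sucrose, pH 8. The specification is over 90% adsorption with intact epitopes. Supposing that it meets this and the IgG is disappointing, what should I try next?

Everything in that specification establishes that the material is present and properly placed. Such evidence tends to overrate performance, since it stays reassuring when something downstream goes wrong. I am reminded of edited cells that glow from an independently driven reporter while making hardly any of the corrective protein. Sorting for more glowing cells gets nowhere.

Chasing the last few percent of adsorption through pH and phosphate would be my version of that sorting. I would end up declaring the formulation optimal and alum inherently poor, and every competitor would look better than it should.

What that screen omits is ionic strength. Using I = ½Σcz², I get about 5 mM from the Tris and nothing from sucrose. This antigen immunizes mice much better with near-physiological salt, at the same pH and similar adsorption. Aggregation may be why, though that is unproven and the evidence covers only one strain.

My next formulation will therefore contain 5 mM Tris, 2% sucrose and 140 mM NaCl, pH 8, after the alum is added. I will keep mixing times constant, recheck binding and epitopes, and run it beside the original at 0.1, 1 and 10 µg with aluminum unchanged. The antibody curves will pick the control.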